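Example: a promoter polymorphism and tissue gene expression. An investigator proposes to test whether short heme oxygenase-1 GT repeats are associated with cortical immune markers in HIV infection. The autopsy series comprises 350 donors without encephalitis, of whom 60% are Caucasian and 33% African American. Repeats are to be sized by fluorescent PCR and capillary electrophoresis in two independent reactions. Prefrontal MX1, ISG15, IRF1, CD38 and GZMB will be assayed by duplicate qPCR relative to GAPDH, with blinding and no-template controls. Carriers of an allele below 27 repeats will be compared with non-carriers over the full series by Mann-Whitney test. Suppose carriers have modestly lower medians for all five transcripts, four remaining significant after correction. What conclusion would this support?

Let's start with the DNA. PCR can stutter and favour shorter alleles, but losing a long allele would not change short-allele carrier status. Miscalls near 27 repeats should be uncommon with duplicate sizing, and would tend to blur a difference.

The RNA passes through terminal illness, post-mortem decay and extraction before we divide by GAPDH. Those losses add noise, but have little reason to follow genotype. Higher GAPDH in carriers would lower all five ratios together, so a second reference gene is useful, although we have no particular reason to expect that shift. The transcripts also share immune regulation, so we should treat them as one related pattern.

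Finally, we pool the donors and leave ancestry behind. Repeat distributions do differ, with longer alleles more common in people of African ancestry, and immune expression or treatment history could differ too. How much could that contribute? Suppose, roughly, that 60% of Caucasian and 45% of African American donors are carriers. African Americans would then make up about 29% of carriers and 43% of non-carriers across those two groups. That 14-point imbalance passes on only about a seventh of any expression gap between the groups. With 350 donors, corrected significance needs roughly 0.3 standard deviations, so ancestry alone would need a gap of around two standard deviations to produce that shift on average. A more plausible gap of half a standard deviation contributes about 0.07. That could tip a borderline transcript, but is unlikely to create the whole pattern.

We would conclude that carrying a short allele is associated with modestly lower prefrontal interferon-related and immune activation transcripts in HIV-infected donors without encephalitis. We should report within-group and ancestry-adjusted estimates, expecting the direction to hold even if some significance is lost. The result would not establish that higher heme oxygenase-1 expression causes the difference, or that carriers are clinically protected.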